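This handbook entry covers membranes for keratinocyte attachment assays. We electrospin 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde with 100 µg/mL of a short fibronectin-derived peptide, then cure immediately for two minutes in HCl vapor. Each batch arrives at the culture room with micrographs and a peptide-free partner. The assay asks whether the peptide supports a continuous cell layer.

The customary way to clear acid is a water or buffer wash, but here it also extracts the peptide, leaving normal-looking membranes no more adhesive than plain PVA.

1. Hold both batches dry under vacuum, so nothing leaches early.
2. **Before any washing, submerge them in 1 M NaOH (corrosive) for 12 hours at room temperature.** This secures the peptide without separate coupling. Include the blank because alkali can change adhesion.
3. Exchange culture medium until its pH stays unchanged, because leftover base harms cells.
4. Mount in eight-well plates and disinfect with ultraviolet light for 12 hours.
5. Equilibrate in medium for 6 hours at 37 °C, then seed 30,000 to 100,000 cells in 500 µL per well.
6. Several hours later, shake at 50 rpm for 10 minutes to dislodge weakly held cells, and count both fractions. Inspect spare wells for layers over two days.

These conditions have not been optimized, so verify new peptides with a fluorescent release test. For whole proteins, alkali-sensitive peptides or polyesters, consider coating or coupling after washing, since base can damage them.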